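A measurement that rises for two reasons can make a difference in one look like a difference in the other. Microscopists meet this when asking whether two proteins sit together. At very high resolution, a scarce protein appears as faint, scattered dots, which probably weakens its correlation with its partner. Becoming more abundant can then resemble moving closer.

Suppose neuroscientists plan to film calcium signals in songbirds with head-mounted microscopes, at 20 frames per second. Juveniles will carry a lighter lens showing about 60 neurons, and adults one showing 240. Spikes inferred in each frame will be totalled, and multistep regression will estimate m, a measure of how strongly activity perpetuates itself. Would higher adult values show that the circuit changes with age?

The quantity of signal again changes alongside the comparison of interest, and could move the score by itself. Visible neurons take the place of abundant protein, although the mechanisms need not match. A better view could be mistaken for a more mature brain.

This regression is reputed to cope with seeing only part of a network. Yet when the same few neurons are summed into slow frames, it can underestimate m, severely below about 100 in simulations. For birds that remains a suspicion, testable by randomly dropping neurons from adult recordings and seeing whether m falls. If it does, the researchers need richer juvenile recordings, and should compare every bird at one count where the estimates have steadied, provisionally at least 125.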